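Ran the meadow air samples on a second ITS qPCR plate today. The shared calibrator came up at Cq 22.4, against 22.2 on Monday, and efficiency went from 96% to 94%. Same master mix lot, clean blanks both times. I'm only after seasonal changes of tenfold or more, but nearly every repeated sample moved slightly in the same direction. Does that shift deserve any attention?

No, that's ordinary variation between plates. A shift of 0.2 cycles corresponds to about 14% in apparent quantity, whereas a tenfold change is about 3.5 cycles at your efficiencies. The difference between 96% and 94% is also well within the usual uncertainty of a standard curve.

Samples moving together is what you'd expect, because everything on a plate shares the same reaction mix, run and threshold. If they moved by roughly the same amount as the calibrator, it is doing its job, and there's no need to rerun anything.

For the rest of the season, a few habits will keep the plates comparable:

- Use the same baseline and threshold approach each time, since automatic thresholds alone can produce a shift this size.
- Either quantify against each plate's own standards, or use one curve and subtract the calibrator offset. Applying that offset to samples read against their own plate's curve would correct them twice.
- Mix sampling dates across plates so that plate differences can't resemble a seasonal pattern.
- Freeze the calibrator as single-use aliquots in low-bind tubes and log its Cq.

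I'd only investigate if the calibrator moved by more than about 0.5 cycles, crept steadily later over several runs, or efficiency fell outside 90 to 110%. Keep both plates and carry on.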